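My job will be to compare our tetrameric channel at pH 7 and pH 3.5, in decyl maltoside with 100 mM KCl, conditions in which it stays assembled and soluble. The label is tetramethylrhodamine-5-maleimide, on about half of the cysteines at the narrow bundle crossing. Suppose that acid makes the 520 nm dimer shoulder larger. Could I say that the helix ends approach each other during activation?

Acid-induced aggregation would be the obvious suspect, but the protein remains soluble under these conditions. I should think instead about how little play the label has. With hardly any linker, a probe points wherever its surroundings force it. If the signal requires two probes to meet in one particular geometry, squeezing them together may suppress it, and relaxing the structure may bring it out.

So the shut crossing could keep my dyes close but badly angled, and opening could let them stack. That is the probable explanation for this band growing when the gate opens, though it is unproven and rests on one labelling position. I could end up describing inward motion for helices that move outward.

I'll treat the shoulder as an empirical sign of state, since it mixes orientation with proximity. The claim about movement must come from homo-FRET, in which nearby identical dyes share excitation and lose polarization. I need a second preparation at 0.05–0.1 dye per subunit, then anisotropy and mean lifetime for both at each pH. If the sparse anisotropy and all the lifetimes hold steady, higher anisotropy in the half-labelled protein at pH 3.5 means that the sites separate, however large the shoulder gets.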